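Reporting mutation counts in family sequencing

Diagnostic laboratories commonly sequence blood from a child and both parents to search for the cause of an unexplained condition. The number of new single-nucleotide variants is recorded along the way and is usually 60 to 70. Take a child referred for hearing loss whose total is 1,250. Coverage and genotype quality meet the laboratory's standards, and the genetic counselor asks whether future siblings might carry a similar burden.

Such totals often arise because most of one parent's blood cells carry an acquired deletion. Inherited variants from the deleted segment are then scored as new, and they pass quality filters because the child really has them.

Before offering advice, display the calls by chromosomal position. If they gather in one interval, examine both parents there for loss of heterozygosity and rare reads bearing the child's alleles. Where one parent shows both, exclude the interval and count again. A total appropriate to the parents' ages provides no evidence of increased germline mutation.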